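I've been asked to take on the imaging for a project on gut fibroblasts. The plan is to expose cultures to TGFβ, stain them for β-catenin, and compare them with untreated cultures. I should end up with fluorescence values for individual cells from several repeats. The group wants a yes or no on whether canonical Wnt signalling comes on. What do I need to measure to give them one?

Nuclear brightness reflects how much β-catenin a cell has, as well as where it goes. In CCD-18Co fibroblasts, two days of TGFβ raises it in both compartments without turning on canonical Wnt transcription. I'll therefore divide nuclear by cytoplasmic mean intensity, each background-subtracted, which cancels a proportional rise. Findings vary between labs, so I'll check our cultures by measuring AXIN2 mRNA too. If AXIN2 rises, I'll confirm the likely activation with TOP/FOP. If only brightness rises, and positive controls for both readouts work, my answer is accumulation without detectable activation.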